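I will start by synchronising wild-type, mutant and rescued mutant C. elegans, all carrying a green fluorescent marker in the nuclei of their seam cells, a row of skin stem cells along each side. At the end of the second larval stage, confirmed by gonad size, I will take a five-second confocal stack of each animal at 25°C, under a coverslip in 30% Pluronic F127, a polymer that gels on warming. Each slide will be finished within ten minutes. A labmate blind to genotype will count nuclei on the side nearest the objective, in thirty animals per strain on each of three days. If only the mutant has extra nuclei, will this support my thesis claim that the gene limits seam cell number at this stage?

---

Could the mount itself change the number of seam nuclei? Thirty percent Pluronic is a concentrated medium, and a larva held in it without food for hours might become stressed or stall in development. Here, though, the animals have grown normally until mounting and spend at most ten minutes on the slide. Seam divisions and the subsequent fate changes unfold over hours, so that exposure is too brief to create a meaningful difference in number.

Will the worms stay still enough without anaesthetic? At this concentration the polymer gels below room temperature, so it will be set at 25°C. Small twitches could spoil fine subcellular tracking, but this task is counting about sixteen well-spaced nuclei in a five-second stack. A nucleus would have to shift by several micrometres to appear twice, and its neighbours would visibly move with it. Scoring only the near side also avoids the dimmer signal from across the body.

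Might the extra nuclei simply reflect different ages? Seam cells divide early in the second stage and again early in the third, and daughters destined for the surrounding skin briefly retain fluorescence. Sampling by the clock alone could catch a slow mutant in that state. But the end of the second stage falls between those rounds, and gonad size gives a check on age that does not depend on the cells being counted. Nothing described suggests that this check would fail.

Then would an excess belong to this gene? A background mutation should persist in the rescued strain, so a return to wild-type numbers argues strongly against that explanation. The marker is shared, the counter is blind, and ninety animals per strain over three days should separate a reproducible increase from occasional natural variation.

Yes, extra nuclei in the mutant alone would support the claim that the gene limits seam cell number at this stage. I am confident in that reading and would run the experiment as described.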